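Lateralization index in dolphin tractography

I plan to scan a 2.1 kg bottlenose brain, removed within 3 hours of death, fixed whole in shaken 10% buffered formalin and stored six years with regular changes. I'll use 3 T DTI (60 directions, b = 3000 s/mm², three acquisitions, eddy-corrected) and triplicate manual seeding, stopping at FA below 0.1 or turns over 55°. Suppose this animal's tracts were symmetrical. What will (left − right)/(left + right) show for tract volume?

The index departs systematically from zero only if something makes tracking easier on one side. The obvious thing to consider is fixation, since formalin takes weeks to penetrate a brain this large, and six years of storage will lower diffusivity and shorten T2. Some streamlines may therefore stop early. However, this brain was removed promptly and fixed whole with agitation, so the differences in preservation should run mainly from surface to depth and be similar in both hemispheres. Anisotropy also survives fixation much better than diffusivity does. If both tracts lose the same fraction of their volume, that fraction cancels in the ratio.

The FA and angle limits apply equally to both sides, while repeated acquisitions and seeding reduce random error. Some scatter will remain, particularly in small tracts. For scale, volumes differing by 10% give an index of only about 0.05.

You should see an index close to zero, with small positive or negative values for individual tracts and no consistent preference for either side.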